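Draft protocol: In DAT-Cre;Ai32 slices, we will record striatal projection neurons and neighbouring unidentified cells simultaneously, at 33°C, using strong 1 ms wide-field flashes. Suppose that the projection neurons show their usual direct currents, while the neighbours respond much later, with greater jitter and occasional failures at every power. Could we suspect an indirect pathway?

Comments: A late response can merely reflect a slow trigger, which adds a constant to each trial. Reporter ChR2 can delay currents relative to virus in this way, probably through lower expression, without detectably raising jitter.

To mislead, that delay must differ between test and reference. Yours share the allele, slice and flash, so the ordinary reading holds: late, variable responses suggest a relay.

1. Measure both cells' onsets in single sweeps.
2. Compare their means, standard deviations and failure rates directly, with no correction for expression route.
3. Report the supposed pattern as evidence favouring polysynaptic recruitment.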